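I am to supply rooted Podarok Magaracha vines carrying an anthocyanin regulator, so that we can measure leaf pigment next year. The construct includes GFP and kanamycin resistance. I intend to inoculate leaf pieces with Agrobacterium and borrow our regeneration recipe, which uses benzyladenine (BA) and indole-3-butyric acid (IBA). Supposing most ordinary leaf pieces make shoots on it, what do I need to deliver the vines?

Forecasting vines from that regeneration rate would mislead me. In this cultivar, inoculated leaves on BA and IBA under kanamycin give GFP-positive callus but no transgenic plants, even with extra IBA. Replacing IBA with about 0.4 mg/L indole-3-acetic acid (IAA) gives occasional transgenic shoots. That advantage isn't established elsewhere, so with another stalled variety I would compare both auxins on inoculated explants under selection. Here, a few percent at best will give fluorescent shoots, and most of those won't elongate. I'll order IAA and cut hundreds of explants.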